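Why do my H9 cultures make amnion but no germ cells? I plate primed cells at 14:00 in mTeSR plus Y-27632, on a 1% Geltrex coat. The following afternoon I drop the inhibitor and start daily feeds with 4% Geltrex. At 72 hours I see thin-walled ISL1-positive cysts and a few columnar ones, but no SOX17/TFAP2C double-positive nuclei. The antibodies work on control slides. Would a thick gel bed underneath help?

A gel bed will not fix this. Your cysts are the expected outcome of starting the overlay at 24 hours. To get germ cell-like cells alongside the amnion, start it about 2 hours after plating. Why this window matters remains unresolved.

Separate the two changes you currently make together. At 16:00 on plating day, gently feed mTeSR with 4% Geltrex, prepared cold, keeping Y-27632 at 10 µM. Remove only the inhibitor at 14:00 the next day, and continue daily overlays. At 72 hours, look for a few percent of cells sharing SOX17, TFAP2C and NANOG.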